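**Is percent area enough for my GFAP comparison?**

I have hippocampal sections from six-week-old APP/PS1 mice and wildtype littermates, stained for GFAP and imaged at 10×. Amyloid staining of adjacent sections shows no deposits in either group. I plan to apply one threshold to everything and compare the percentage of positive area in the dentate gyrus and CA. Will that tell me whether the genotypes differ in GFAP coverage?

Yes, go ahead. Percent area can mislead once plaques accumulate, because GFAP-rich clusters around them may be offset by GFAP loss elsewhere. That calls for also measuring clusters by size-filtering the mask, although reports of the effect are mixed and you would need to check it in any older cohort.

Your mice have no deposits for astrocytes to gather around, so total coverage suits the question. For each mouse and region, divide summed positive area by summed region area and multiply by 100. Then compare genotypes, accounting for litter and multiple comparisons.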